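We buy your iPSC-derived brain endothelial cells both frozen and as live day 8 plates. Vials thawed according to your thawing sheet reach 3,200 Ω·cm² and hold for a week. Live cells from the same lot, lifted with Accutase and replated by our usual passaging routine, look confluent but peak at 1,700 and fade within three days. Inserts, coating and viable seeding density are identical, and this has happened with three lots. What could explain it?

The likeliest explanation is a difference in recovery medium, particularly ROCK inhibitor. Check whether the thawing sheet has you add Y-27632 while your passaging routine omits it. Dissociation stresses these cells, and they can count as viable and reach confluence yet spread poorly and form a weaker, shorter-lived barrier. If that is the difference, add 10 µM Y-27632 for the first 24 hours after replating. Match the rest of the thaw medium and feeding schedule too, including any retinoic acid and bFGF.

If the media already match, I would consider these, in order:

- The Accutase harvest may be too harsh or incomplete. Day 8 cultures are hard to lift, so a routine short incubation can leave sheets that need damaging trituration. Wait until cells release with gentle pipetting, often 20 to 45 minutes, and seed promptly.
- The live cells may be older at seeding. Freezing stops the clock, whereas plates keep developing in transit and in your incubator. Confirm their actual age and replate as early as the receiving instructions allow.
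- Live shipment may stress them through cooling or pH drift. Give them fresh, warm medium on arrival and compare same-day replating with an overnight rest.

To separate these, split one live harvest between your usual medium, your usual medium plus Y-27632, and the exact post-thaw medium and schedule. Use three inserts each, with thawed cells alongside. Photograph spreading at 4 and 24 hours, and read TEER daily for a week at a consistent temperature.

Rescue by Y-27632 alone gives you your fix, while rescue only by the full thaw procedure points to another supplement or the feeding schedule. If all the live groups stay low, look at harvesting, age and shipping, and send us the lot numbers, transit times, passaging protocol and TEER curves. Meanwhile, use frozen vials for critical experiments, since they show that the lots and your inserts can perform.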